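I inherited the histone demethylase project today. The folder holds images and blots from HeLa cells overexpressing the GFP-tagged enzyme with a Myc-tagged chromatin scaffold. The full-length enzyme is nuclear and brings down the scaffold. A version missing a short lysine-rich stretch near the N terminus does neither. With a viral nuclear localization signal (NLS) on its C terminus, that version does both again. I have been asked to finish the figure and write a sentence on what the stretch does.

I am tempted to write "needed only for import," but what did that last construct really change? We removed one basic peptide and supplied another. If association needs such a peptide, the viral one could be filling in. Putting it at the opposite end gives me no protection, since chains bend. That explanation is untested, but I cannot exclude it, so today my sentence has to say "unresolved."

I need an altered stretch that still drives import by itself. I'll align it to the four-residue classical monopartite core. Importin relies on basic residues one, two and four, which leaves me the third. I'll order an alanine substitution and a gentler one there, both without the viral signal. After confirming by microscopy that each is nuclear, I'll blot their co-IPs next to full length and the deletion.

If a nuclear mutant drops the scaffold, I can write that the stretch contributes beyond import, although not that it makes direct contact. If both hold on, the question stays open, because the three basic residues could be doing both jobs.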